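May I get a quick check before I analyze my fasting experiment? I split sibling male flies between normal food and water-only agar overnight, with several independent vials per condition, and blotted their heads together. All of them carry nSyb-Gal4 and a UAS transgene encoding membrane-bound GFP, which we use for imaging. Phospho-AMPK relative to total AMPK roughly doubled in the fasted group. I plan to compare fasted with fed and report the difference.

That comparison is the right one. A doubling needs extra controls when one group expresses a neuronal RNAi hairpin and its reference does not, since hairpin expression alone can raise head phospho-AMPK that much. Your transgene makes GFP protein, no hairpin is involved, and both groups have the same genotype. Divide the fasted group's mean phospho-to-total ratio by the fed group's mean, test the difference using vials as replicates, and report the fold change with its confidence interval as the effect of fasting.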